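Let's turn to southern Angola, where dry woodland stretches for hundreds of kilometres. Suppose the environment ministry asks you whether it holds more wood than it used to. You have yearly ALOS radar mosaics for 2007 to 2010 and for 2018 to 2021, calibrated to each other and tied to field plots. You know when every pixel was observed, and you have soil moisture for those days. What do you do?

Subtract two years and you'll probably see bands following the satellite's track. You'll want to correct for wet soil, but the bands may survive, probably partly because the provider adjusted the data first.

So map change sixteen ways, each early year against each late one. In every neighbourhood, ask which combinations of paths have change statistics in the highest or lowest tenth, and strike those out. Now count. A year with four comparisons left gets four votes in its period's average there. A year with none gets no say. Turn those averages into biomass, and then subtract.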